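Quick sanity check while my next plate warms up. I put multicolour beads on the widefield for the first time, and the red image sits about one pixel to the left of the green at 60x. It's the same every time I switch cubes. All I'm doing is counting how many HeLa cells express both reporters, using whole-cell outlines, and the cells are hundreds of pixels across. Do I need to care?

No, a one-pixel shift won't affect whether a cell hundreds of pixels across scores as double positive. A small, repeatable offset is normal and usually comes from slight alignment differences between filter cubes. Use the same outlines for both channels and carry on with your plate.

Keep the bead image in case you later want to colocalize small structures, when the shift would be worth correcting.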